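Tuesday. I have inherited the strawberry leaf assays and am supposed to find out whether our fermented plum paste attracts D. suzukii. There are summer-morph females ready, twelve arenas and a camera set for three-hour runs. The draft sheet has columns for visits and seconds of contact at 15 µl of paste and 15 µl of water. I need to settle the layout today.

What would winning against water tell me? The paste stays there as a wet lump, and flies might explore that just as readily without any plum. I need a lump with no food in it.

I'll try 15 µl of plain 1.5% agar and check that it holds its shape for three hours. Half my arenas will get paste versus agar, with sides randomised. The rest will get agar versus water, because I can't assume that evidence from one strain fits ours. I'll compare within arenas and claim ingredient attraction only if paste outdoes agar.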